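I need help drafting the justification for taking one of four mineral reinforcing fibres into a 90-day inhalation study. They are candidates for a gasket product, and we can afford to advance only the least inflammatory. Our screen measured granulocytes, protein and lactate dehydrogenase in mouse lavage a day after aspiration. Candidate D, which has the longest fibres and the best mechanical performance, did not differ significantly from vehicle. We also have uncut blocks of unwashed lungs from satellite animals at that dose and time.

Cut those blocks before committing to D. An unremarkable granulocyte result from a long mineral fibre can conceal enough inflammation to turn the apparent best candidate into the worst. One untested explanation is that swollen, congested regions contribute few cells. Protein and lactate dehydrogenase come from the same fluid and can miss the injury too.

First, request haematoxylin and eosin sections from all lobes for the four candidates and controls. Define the grading scheme, mask the identities, and record the extent of infiltration, early granulomas and interstitial thickening, including around vessels and bronchioles.

Next, set those grades against the counts. D qualifies as weakly inflammatory only if its tissue is also quiet. If it has substantial lesions, present both findings, describe its standing as unresolved, and favour a candidate that is low on each. Review recovered fluid volumes, remembering that a normal return cannot rule out trapped cells. Do not scale the counts upward, since the size of any shortfall is unknown.

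Finally, base the justification on both endpoints, and state that long-term safety also depends on biopersistence and exposure.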